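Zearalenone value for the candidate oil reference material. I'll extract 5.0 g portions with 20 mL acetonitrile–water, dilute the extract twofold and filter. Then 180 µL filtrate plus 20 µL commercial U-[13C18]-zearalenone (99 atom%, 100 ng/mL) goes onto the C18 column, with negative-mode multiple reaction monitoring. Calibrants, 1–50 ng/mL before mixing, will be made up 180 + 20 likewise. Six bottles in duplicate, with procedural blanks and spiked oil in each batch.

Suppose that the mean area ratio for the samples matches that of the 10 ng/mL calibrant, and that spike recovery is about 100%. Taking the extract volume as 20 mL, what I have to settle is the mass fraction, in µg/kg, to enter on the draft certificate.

I need to be clear about which concentration the matching ratio gives me. Samples and calibrants are both mixed 180 + 20 with the same labelled solution, and the calibrants are named by their concentration before mixing. The 10 ng/mL calibrant and the matching sample therefore both contain 9 ng/mL in the vial, and the filtrate contained 10 ng/mL. The factor of 0.9 cancels, so correcting for it again would wrongly give about 89 µg/kg.

Next I consider that the label goes in after extraction and filtration. It corrects for ion suppression and injection variation, but not for zearalenone left in the oil or on the filter. That could matter for a fairly lipophilic analyte, but a loss of 10 or 20% would appear in the spiked oil, which recovers about 100%. A spike can flatter recovery when native analyte is trapped in a solid, but in a liquid oil both are dissolved and should partition alike. The same recovery supports taking the extract volume as 20 mL, so I see no correction to make.

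I also wonder about the 99 atom% enrichment. Across eighteen carbons, only about 83% of the molecules are fully labelled, but the same standard goes into every vial, so that cancels too. Completely unlabelled molecules should be negligible, and the procedural blanks would reveal any. Natural isotopes of the analyte cannot contribute meaningfully eighteen mass units higher.

Working back, 10 ng/mL in the filtrate means 20 ng/mL before the twofold dilution. In 20 mL that is 400 ng, and dividing by 5.0 g gives 80 ng/g. I would enter 80 µg/kg on the draft certificate, with an uncertainty that covers calibration, recovery, precision, between-bottle variation and stability.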